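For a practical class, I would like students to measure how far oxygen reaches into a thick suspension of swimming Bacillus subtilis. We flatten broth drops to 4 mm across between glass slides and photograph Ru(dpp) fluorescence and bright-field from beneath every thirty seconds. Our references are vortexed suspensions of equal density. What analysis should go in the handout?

Have students inspect bright-field first. Oxygen-starved cells may settle centrally and block fluorescence, imitating oxygen in a way vortexed references cannot reliably correct. That expectation comes from E. coli, so confirm at high power that your central cells stop and sink.

If so, students should outline the deposit in every photograph and label it "presumed anoxic". Only the swimming border gets converted, using c/c_sat = (F₀/F − 1)/(F₀ − 1). Here F is background-subtracted brightness relative to air, and F₀ is its oxygen-free value. Their answer is the distance at which oxygen nears zero, which should match the outline.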